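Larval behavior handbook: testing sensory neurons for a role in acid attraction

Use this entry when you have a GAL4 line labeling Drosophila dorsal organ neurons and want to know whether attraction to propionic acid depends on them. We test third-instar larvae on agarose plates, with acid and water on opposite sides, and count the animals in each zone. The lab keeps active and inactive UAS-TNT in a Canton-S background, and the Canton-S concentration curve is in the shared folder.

1. Set four crosses, mating each TNT line to the driver and to Canton-S. The active strain can apparently reduce attraction with no driver, so the usual active-versus-inactive pair can exaggerate or invent a neuronal role. Leaky expression and insertion effects are possible but unproven causes. The inactive line cannot reproduce an active leak, and backcrossing does not remove an insertion.

2. Run a concentration series on both driverless groups and on driver with inactive TNT. This step matters most. The Canton-S curve cannot replace it, because active TNT alone may respond poorly where wild type responds maximally. Include 5% as a starting point to verify. Normal crawling is no substitute, since it says little about smell.

3. Record the lowest concentration at which all three controls are robustly and similarly attracted. Do so before testing silenced larvae, so the outcome cannot steer the choice. If your usual dose passes, keep it.

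4. Assay the four genotypes side by side, with about 20 plates of 50 larvae each, so that daily variation affects all alike. Each plate gives one index, (O − S)/(O + S), from the odor and solvent zone counts.

5. Fit a two-way ANOVA with driver presence and TNT form. Accept a requirement only if post-hoc tests place silenced larvae below both driver with inactive TNT and active TNT alone. An equal deficit without the driver does not implicate the neurons.

6. Report (driver with active − driver with inactive) − (active alone − inactive alone) and its confidence interval. This subtracts any remaining strain difference.

7. Verify that an unrelated driver with active TNT preserves attraction, and test a receptor mutant if available. These check specificity and independence from TNT.

8. State the concentration in your conclusion, because equally attractive doses may use different pathways. Pilot again for new stocks or odors, as the evidence for the artifact is limited to one odorant and assay.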